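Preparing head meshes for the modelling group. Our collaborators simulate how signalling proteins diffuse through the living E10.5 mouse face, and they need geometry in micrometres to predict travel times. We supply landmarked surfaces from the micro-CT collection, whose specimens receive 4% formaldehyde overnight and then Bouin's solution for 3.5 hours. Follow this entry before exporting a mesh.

1. Divide all coordinates by 0.735, assuming uniform shrinkage. Bouin's can remove slightly over a quarter of each length, so a 10–20% allowance leaves diffusion paths too short.
2. Send the factor with the measured and rounded corrected sizes, so others can revise it.
3. Verify it by measuring embryos before and after processing, because other labs report mixed results.
4. Compare shape with fresh specimens, since scaling cannot repair distortion. Even formaldehyde–glutaraldehyde mixtures, which lose only about 2–8%, may let heads deform when scanned in air.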